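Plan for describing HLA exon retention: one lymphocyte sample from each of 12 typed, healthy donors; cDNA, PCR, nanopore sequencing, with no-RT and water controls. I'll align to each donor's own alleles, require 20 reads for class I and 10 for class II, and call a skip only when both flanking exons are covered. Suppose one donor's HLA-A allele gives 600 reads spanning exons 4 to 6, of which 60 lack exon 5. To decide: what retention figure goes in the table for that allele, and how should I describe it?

We have 600 informative reads, of which 540 contain exon 5, giving 90%. Could sampling move that much? The binomial standard error is about 1.2 percentage points, small beside 10% skipping, and we have thirty times the required coverage.

Those reads could be copies of very few starting molecules, but HLA-A is abundant. At roughly hundreds of transcripts per lymphocyte, even a thousand cells supply far more templates than our 600 reads, so a bottleneck is unlikely with ordinary input.

The skipped product is 117 bases shorter and may be favoured during PCR and sequencing. If its overall advantage were 1.5-fold, true retention would be about 93%. That would shift the figure modestly while leaving the description intact.

We should enter 90% exon 5 retention (540/600 reads; 95% interval about 87 to 92%, reflecting read sampling only). We can describe the allele as predominantly retaining exon 5, with skipping in 10% of informative amplified cDNA reads from this donor's lymphocyte sample. One sample supports that description, though it does not establish stability over time or the value in other carriers.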